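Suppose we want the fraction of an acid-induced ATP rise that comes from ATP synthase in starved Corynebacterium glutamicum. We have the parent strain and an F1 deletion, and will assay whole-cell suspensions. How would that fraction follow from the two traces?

Each rise equals synthase output plus the net contribution of everything else. Subtraction isolates the synthase only if everything else matches between strains.

In starved Zymomonas mobilis ZM4, that premise is doubtful. Its F1 deletion is flat after acid but also shows a weak fold rise after glucose, which needs no synthase, while its FO deletion responds to both. Whether Corynebacterium behaves similarly isn't established.

Therefore, pulse identically starved strains with glucose in parallel, comparing absolute ATP per biomass before and after. A smaller climb to a lower level signals an impaired blank. Add an FO deletion if available, and report unsubtracted traces in place of a fraction.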